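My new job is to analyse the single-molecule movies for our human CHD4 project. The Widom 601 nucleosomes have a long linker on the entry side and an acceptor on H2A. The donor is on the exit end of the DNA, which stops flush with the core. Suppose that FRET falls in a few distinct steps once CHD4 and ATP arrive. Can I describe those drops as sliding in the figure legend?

I should think about when CHD4 changes FRET without using ATP. It does so on 601 nucleosomes with an internal entry dye, where binding gives around half the usual rise, complete with resets. AF555 placed there also cuts down sliding. Not every lab gets the same results, so with that design I would check my own construct against dye-free nucleosomes on a gel, and count only the rise above enzyme-only and AMP-PNP recordings. Even an end label responds to binding if it sits on a 9 bp linker.

Our donor, though, is on the exit end with no linker at all. CHD4 binding leaves FRET unchanged in that geometry, whereas sliding carries the dye away from the histone and lowers it. Stepwise drops with ATP are just what DNA emerging from the core should produce, so the straightforward reading holds.

I'll exclude photobleaching as I always do, locate the steps and tabulate their sizes and dwell times. The legend will describe them as CHD4-driven sliding, observed as DNA leaving the core.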